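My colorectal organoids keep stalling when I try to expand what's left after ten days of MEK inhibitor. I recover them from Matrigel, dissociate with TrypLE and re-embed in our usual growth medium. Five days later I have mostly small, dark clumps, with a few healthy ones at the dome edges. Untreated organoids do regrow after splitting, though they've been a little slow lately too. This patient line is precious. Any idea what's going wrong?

Most likely, TrypLE is too harsh on drug-stressed organoids. Let them recover intact without inhibitor for three to five days, then split mechanically into fragments and embed densely with 10 µM Y-27632.

The slow controls also suggest tired medium or a poor Matrigel lot. Using untreated organoids, compare fresh medium (especially EGF, Noggin and any R-spondin) and another lot separately, and test for mycoplasma. Healthy edges hint at limited diffusion, so use 10 to 15 µL domes and feed every two days.

Don't split or discard the current clumps yet. Give them fresh medium with Y-27632 and another week or two, photographing the same fields. Bright, expanding rims mean recovery. If only the edge organoids grow, pick and pool them. Before further experiments, freeze untreated backups or confirm you have early-passage vials.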